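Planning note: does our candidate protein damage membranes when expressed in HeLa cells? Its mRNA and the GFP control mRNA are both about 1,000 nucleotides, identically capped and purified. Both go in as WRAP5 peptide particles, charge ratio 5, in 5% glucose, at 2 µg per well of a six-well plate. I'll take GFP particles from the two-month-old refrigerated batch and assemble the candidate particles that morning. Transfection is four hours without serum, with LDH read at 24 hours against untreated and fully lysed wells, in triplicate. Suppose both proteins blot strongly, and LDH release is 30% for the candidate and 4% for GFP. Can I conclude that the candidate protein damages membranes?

The inference requires that the two treatments differ only in the protein they produce. Matching mRNA length, capping, purification and dose makes differences in RNA burden or contaminants an unlikely explanation. The untreated and lysed wells set the scale, and a gap of 26 percentage points would be well beyond ordinary scatter among consistent triplicates. Serum withdrawal and glucose are common to both arms.

The carrier needs closer attention, because WRAP5 is a cationic, amphipathic peptide that can itself disturb membranes. Two micrograms of RNA contains about 6 nmol of phosphate, so a charge ratio of 5 requires 30 nmol of positive charge. At roughly five charges per peptide, and assuming 1 to 2 mL of medium, that gives about 3 to 6 µM peptide, much of it in excess of what neutralizes the RNA. Toxicity is plausible in that range for peptides of this kind, particularly without serum.

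The GFP wells would control for this if their particles were equivalent, but they have spent two months in the refrigerator while the candidate particles are fresh. Aggregation or adsorption to the tube could have reduced the amount of membrane-active peptide. Whether that actually happens in this formulation is unknown from the facts given. The strong GFP blot shows that the old batch still delivers translatable RNA, but a strong band can survive a substantial loss of active material and says little about excess peptide. Changing the medium at four hours would discard early leakage, yet cells injured during transfection could still die and release LDH later.

Fresh particles carrying a harmless protein could therefore produce the same result, and the conclusion does not yet follow. The risk of mistaking carrier toxicity for protein activity is real enough to change the plan: assemble the GFP and candidate particles on the same morning from the same peptide stock. If the gap persists, it supports membrane damage caused by expressing the candidate, whether directly or through cell death.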